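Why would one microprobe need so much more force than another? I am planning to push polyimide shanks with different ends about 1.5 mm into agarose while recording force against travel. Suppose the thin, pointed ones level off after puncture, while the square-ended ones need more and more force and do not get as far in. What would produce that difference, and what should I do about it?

The two ends break the gel differently. At this depth in agarose, a sharp, thin polyimide tip cuts a straight crack under almost steady force. A flat end opens a cone, lags well behind the drive and reaches around ten times the force. Friction from a growing buried length cannot be the whole account, because the probe with less shaft buried has the higher load.

The probable explanation, still unproven, is that the cone leaves the probe squeezing the gel in front. Friction or adhesion that increases with contact pressure might bear much of the load too.

Findings vary between labs, so test your setup. Record several insertions and withdrawals in fresh gel, then film repeats with DiI at 2 mg/mL in ethanol to stain the cracks. Accept the footage only if dyed and undyed forces agree. It shows the crack's shape without identifying what bears the load.

If withdrawal needs a substantial pull, or force rises without a cone, try lubricant and film again. Wherever you see cones, move to a sharper or thinner tip.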